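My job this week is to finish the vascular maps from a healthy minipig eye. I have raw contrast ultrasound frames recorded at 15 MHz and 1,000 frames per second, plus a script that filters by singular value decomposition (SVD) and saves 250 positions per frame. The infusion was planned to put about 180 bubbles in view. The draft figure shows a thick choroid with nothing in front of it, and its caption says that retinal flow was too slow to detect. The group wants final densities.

I cannot accept that caption yet. Saving 250 positions sounds generous for 180 bubbles, but if they are ranked by brightness, choroid, clutter and noise could take them all. A whole layer could disappear while its neighbor looks perfect.

My first run will therefore change one thing, which is to remove the quota. Coherent retinal branches rising above the vitreous background would show that the script caused the gap. Support for this mechanism is thin, so I need that direct check.

The extra detections will include false ones, which means densities require a second, cleaner reconstruction. I will align frames by phase correlation, cut the SVD at its first inflection over roughly 800 frames, and high-pass near 50 Hz only if tissue lingers, since that sacrifices axial flow below about 2.5 mm/s. Next I will subtract the vitreous intensity's standard deviation everywhere and separate approaching from receding flow. Gaussian localization without a quota follows, then optimal assignment, keeping tracks of 10 or more consecutive frames.

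I want separate layers and an almost empty vitreous. If the retina remains missing, I will write "not reconstructed with these settings" and investigate filtering, plane, sensitivity and perfusion.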